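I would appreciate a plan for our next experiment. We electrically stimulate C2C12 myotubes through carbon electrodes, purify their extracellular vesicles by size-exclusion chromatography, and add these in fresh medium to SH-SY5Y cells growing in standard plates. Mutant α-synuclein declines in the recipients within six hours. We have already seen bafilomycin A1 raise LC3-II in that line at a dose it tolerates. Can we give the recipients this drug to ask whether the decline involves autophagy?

Go ahead with the standard bafilomycin comparison. Electrical stimulation becomes a concern when current passes through the drug-treated culture, where it can strip away much of the LC3-II accumulation and leave the block in doubt. Your current reaches only the donor myotubes. Neither the recipients nor the drug meets an electrode, so you need no extra validation in the stimulation chamber.

Give recipients vesicles from stimulated or sham donors, each with vehicle or bafilomycin. Add the drug shortly before the vesicles and leave it on until you collect all four groups at six hours. Measure α-synuclein, LC3-II and p62 against a loading control, confirm the usual marker accumulation in the drug groups, and check viability. Repeat with independent vesicle preparations.

Then compare the vesicle-induced loss of α-synuclein with and without the drug. If bafilomycin prevents it, lysosomal degradation is implicated, and ATG7 depletion can test for autophagy more specifically. If the loss is undiminished while the markers show a working block, look at other routes or reduced synthesis.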